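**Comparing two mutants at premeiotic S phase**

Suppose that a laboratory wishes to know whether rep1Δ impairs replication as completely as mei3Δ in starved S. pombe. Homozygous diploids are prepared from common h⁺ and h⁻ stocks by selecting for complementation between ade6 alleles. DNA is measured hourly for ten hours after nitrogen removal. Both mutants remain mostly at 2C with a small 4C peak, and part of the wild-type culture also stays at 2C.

It is tempting to read the small peaks as leaky arrest. However, diploids prepared this way include mating cells, which raise DNA content without replication. They also include cells expressing one mating type, which cannot begin meiosis in any genotype. Both peaks are therefore ambiguous.

The remedy lies in strain construction. Introduce each deletion, marked with kanMX, into two prototrophic, nonswitching parents: mat1-P H1Δ17 linked to natMX, and mat1-M H1Δ17 linked to hphMX. Allow one day for mating on malt extract, then select on yeast extract with nourseothricin and hygromycin together. Grow fresh isolates overnight from OD600 0.025 to 0.3–0.5 in nitrogen-containing minimal sporulation medium free of amino acids. Wash three times without nitrogen and starve at 0.5.

Because the role of switching is inferred, check uniformity directly with distinct map3 and mam1 fluorescent reporters, which should appear in the same cells. After excluding clumps, compare rep1Δ against mei3Δ, which defines 2C arrest, and mei4Δ, which replicates without sporulating. Examine any sample that retains a 4C peak by microscopy.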